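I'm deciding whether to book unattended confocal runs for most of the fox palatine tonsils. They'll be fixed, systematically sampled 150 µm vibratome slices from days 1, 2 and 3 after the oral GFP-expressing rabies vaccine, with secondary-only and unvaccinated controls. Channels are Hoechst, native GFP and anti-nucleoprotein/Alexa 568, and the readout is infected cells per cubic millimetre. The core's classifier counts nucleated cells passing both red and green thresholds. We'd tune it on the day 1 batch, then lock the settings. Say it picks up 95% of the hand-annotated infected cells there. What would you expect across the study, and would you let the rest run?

The classifier registers a nucleus with enough red and enough green around it. To read that as an infected cell on all three days, I need infected cells to keep both signals above thresholds chosen on day 1. The 95% supports that for early infection, but the two markers have no obligation to stay together afterwards.

Native GFP is a soluble protein that must remain folded and inside the cell to be seen. Nucleoprotein accumulates in nucleocapsids and inclusions, and an antibody can detect it after viral expression has subsided. An attenuated vaccine in an immune organ may be under attack by day 2 or 3. As expression shuts down or membranes become leaky, cells could lose their green while remaining nucleated and clearly red. The classifier would drop them, making infection appear to clear faster than it does. Continued replication could instead brighten both channels, so this is a risk, but one that falls directly on the comparison between days.

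The secondary-only and unvaccinated controls cover nonspecific staining and autofluorescence, but cannot reveal infected cells being missed. Systematic sampling deals with patchy foci. Antibody penetration through 150 µm could be imperfect, though with identical processing it has less reason to vary by day. Locking the settings keeps the rule constant without keeping its sensitivity constant.

So I would expect about 95% on comparable day 1 tissue, perhaps slightly less outside the tuning set, and possibly much less by day 3.

Before booking the bulk, I would image a few slices from days 2 and 3 and annotate infected cells from nucleoprotein and Hoechst with green hidden, using unvaccinated tissue to define background. If the locked classifier recovers a similar share of those cells as it does of day 1 cells scored that way, I would let the rest run. If red-only cells become more common, I would retune across all three days to count nucleoprotein-positive cells, with GFP status recorded separately, and then book the runs.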